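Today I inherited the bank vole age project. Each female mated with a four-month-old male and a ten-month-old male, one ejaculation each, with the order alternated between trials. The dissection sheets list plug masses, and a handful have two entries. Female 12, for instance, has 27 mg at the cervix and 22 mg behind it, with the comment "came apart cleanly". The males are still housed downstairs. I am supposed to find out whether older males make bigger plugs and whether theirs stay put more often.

These paired entries arise when a second male ejaculates onto whatever remains of the first plug and the resulting mass later comes apart. Nothing forces it to part where the ejaculates meet. The cervical piece can contain both males' material, while the rear piece is just some of the second male's.

So I can't award 27 mg to female 12's first mate and 22 mg to her second. I could be inflating one by exactly what I take from the other. The balance can't tell me that amount, or how much of the first plug was dislodged, and too little is known to apply a correction.

I'll preserve the positions, piece masses and totals. For any plug that may be mixed, both males get a missing value, and I'll state how many cases this removes from the size analysis. Those females still count towards retention, flagged as unconfirmed because we only have appearances.

The age comparison needs fresh measurements. After at least a week's rest, each male gets a female to himself, and I'll weigh that plug. My fallback is seminal vesicle mass, provided it predicts single-male plug mass in our voles.

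What about the intact plugs? They are probably the second male's, though fusion is possible. To establish ownership, I'd run another round, giving one male per pair food with half its lysine carbon-13 labelled for at least 40 days, and the other matching unlabelled food. I'd sample intact plugs at both ends and separate pieces in both halves, then make trypsin digests for mass spectrometry.

I'd need an abundant, single-lysine plug peptide found in every sample. With heavy area H and light area L, the labelled male's share is H / [r(H + L)]. His single-mating plug should confirm that r, his own heavy fraction, is near 0.5, and other plug peptides should give similar shares.

Any plug shown to be one male's could then go under his name. Mixed ones would stay missing, since a local share needn't represent the whole mass.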